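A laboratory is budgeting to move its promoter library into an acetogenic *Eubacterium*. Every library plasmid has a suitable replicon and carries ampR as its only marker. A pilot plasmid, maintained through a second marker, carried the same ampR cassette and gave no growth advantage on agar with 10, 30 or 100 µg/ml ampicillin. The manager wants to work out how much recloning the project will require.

Each growth score arises from a gene, drug, dose and medium acting together. For each drug and medium, call the lowest dose stopping controls L and the highest supporting marked cells H. Selection requires L ≤ dose ≤ H. Changing drug or medium can move either bound, so ampicillin plates alone cannot justify recloning. Threefold steps can also miss any window with H/L below three. Therefore, titrate carbenicillin and ampicillin separately, on agar and in broth, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. If a plate condition cleanly selects fresh transformants, the marker needs no replacing.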